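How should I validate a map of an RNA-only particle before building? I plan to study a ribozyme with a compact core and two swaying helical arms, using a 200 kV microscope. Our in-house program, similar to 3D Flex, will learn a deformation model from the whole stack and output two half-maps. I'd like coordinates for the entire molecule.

**Best answer:** Notice that one fitted model feeds both halves. Cross-checking cannot catch a fault that reaches both sides, so it leaves you overconfident. Surveys of medicated cattle feed meet this when mill records and farmers' answers match, though both omit what veterinarians sell directly.

Your two records are the half-maps. With 3D Flex, they can correlate spuriously at high resolution, probably through overfitted solvent noise, while the tightly masked Fourier shell correlation (FSC) looks fine. I can only suspect this of your program, but it could have you positioning bases on unreliable density.

Run a gold-standard focused refinement of the same particles. For each reconstruction, calculate the FSC from unfiltered halves, both unmasked and with one common tight mask. The unmasked curve should drop and remain near zero. If only the flexible one plateaus or rebounds, mark where. Use that map solely to fit restrained helices into the arms, filtered to their local resolution and comfortably coarser than your mark. Refine the entire ribozyme against the focused map, retaining those restraints.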